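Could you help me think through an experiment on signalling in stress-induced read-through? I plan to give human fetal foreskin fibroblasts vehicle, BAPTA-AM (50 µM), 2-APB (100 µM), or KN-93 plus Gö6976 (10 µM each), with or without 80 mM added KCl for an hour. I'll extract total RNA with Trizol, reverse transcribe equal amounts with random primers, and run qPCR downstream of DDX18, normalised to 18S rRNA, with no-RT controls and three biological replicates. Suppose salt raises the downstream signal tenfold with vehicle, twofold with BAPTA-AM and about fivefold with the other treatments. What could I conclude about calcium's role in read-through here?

Let's write down what sets our downstream signal: how many polymerases transcribe DDX18, what fraction fail to terminate, and how long the RNA survives. We want the middle term, but our qPCR combines all three.

Could BAPTA-AM change the first? At 50 µM it accumulates inside cells as its esters are cleaved, binds zinc as well as calcium, and can disturb energy metabolism and protein synthesis. Broad transcriptional suppression is a serious possibility, especially with added osmotic stress. Roughly an 80 to 90% fall in new transcription would turn tenfold into twofold with termination failing just as often. That is large, but credible at this dose.

Would we notice? Our 18S is abundant and lasts for days, so it would stay steady even if transcription stopped, as would total RNA input. BAPTA-AM without salt helps only if the low baseline signal reflects fresh transcription, and it cannot reveal suppression specific to the combined treatment.

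The other drugs offer limited support. At these doses they have several targets, including channels and unrelated kinases, and merely halving transcription would explain their fivefold results.

So we could conclude that these treatments reduce salt-induced accumulation of RNA downstream of DDX18, but not that read-through requires calcium. The BAPTA-AM result may well largely reflect reduced transcription. To decide, we should pulse briefly with 4-thiouridine in every condition, add a spike-in, and measure new RNA in both the DDX18 gene body and downstream. A lower downstream-to-gene-body ratio with transcription preserved would support a role for calcium, whereas both falling together would indicate transcriptional suppression.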